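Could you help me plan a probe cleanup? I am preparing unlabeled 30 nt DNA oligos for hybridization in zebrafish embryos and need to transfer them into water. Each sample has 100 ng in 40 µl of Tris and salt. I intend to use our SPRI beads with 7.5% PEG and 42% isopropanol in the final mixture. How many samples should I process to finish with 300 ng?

Raise the isopropanol first, because at 42% you would discard over nine-tenths of your probe. Short strands need much more alcohol, and a 30-mer reaches half recovery only near 53%.

Use 54.5% by adding 187.5 µl of bead suspension (20% PEG, 2.5 M NaCl) and 272.5 µl of pure isopropanol to each sample. Expect roughly 60% back, so you need about 300/0.6 = 500 ng of input. Process six samples for some margin. Recovery may differ with your beads, so measure one sample by fluorometry before and after cleanup first.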